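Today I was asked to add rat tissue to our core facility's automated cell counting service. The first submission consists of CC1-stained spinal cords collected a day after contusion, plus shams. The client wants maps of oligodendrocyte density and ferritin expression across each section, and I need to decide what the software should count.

Ordinarily I would count every CC1-positive cell and validate on shams, but that misses labelling caused by injury. In mice, grey matter neurons near a contusion can turn CC1-positive by 24 hours, while sham grey matter and injured white matter remain interpretable. Apparent oligodendrocyte ferritin could thus be neuronal. The evidence is thin and does not establish this in rats, so I will compare CC1 and NeuN overlap in both groups. In grey matter, I will require SOX10 plus CC1, or else mark the cells as unresolved and possibly neurons.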